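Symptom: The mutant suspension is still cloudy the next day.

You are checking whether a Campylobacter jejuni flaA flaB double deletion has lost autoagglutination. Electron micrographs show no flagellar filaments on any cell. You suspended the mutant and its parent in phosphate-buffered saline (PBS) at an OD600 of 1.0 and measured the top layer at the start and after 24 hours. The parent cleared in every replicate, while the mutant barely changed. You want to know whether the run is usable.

Keep the PBS readings and score each tube as 100 × (initial OD − 24-hour OD) / initial OD. The choice of medium becomes a concern when flagella are only partly impaired, because such cells can settle like the parent in PBS or plain broth. Mueller-Hinton broth with 0.002% Tween-20, read at 24 hours, may then expose the defect. Your mutant has no filaments at all, and PBS is generally adequate for complete loss. Persistent cloudiness is the expected result, so confirm it with fresh cultures as usual and report the loss of autoagglutination.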